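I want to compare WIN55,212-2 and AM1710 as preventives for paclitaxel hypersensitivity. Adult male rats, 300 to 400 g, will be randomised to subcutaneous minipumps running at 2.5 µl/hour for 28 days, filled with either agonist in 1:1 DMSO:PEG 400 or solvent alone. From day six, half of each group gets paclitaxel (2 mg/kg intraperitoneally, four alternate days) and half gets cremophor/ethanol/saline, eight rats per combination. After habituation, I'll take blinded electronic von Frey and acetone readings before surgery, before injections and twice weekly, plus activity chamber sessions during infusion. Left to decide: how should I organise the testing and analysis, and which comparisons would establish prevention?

There are six groups and 48 rats. Balance groups across cohorts and testing order, keep the tester and time of day fixed, and run von Frey before acetone. On injection days, test before dosing. Average paws and repeated trials so that the rat is the unit.

Could the solvent distort the baseline? The pumps deliver 60 µl daily, half of it DMSO, or roughly 0.1 g/kg/day, a low systemic dose. Every group receives the same solvent and surgery, and the presurgery and preinjection readings, together with the solvent/cremophor group, will show any drift. It should not bias the drug comparisons.

Fit a mixed model for each sensory endpoint, with infusion, paclitaxel, time and their interactions, presurgery baseline as a covariate and rat as a random effect. Prespecify the post-paclitaxel window and correct for the planned contrasts. Use the activity sessions to check that fewer withdrawals do not reflect sedation, particularly with the CB1 activity of WIN55,212-2.

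First confirm that solvent/paclitaxel rats become hypersensitive relative to solvent/cremophor rats. Then show that each agonist/paclitaxel group is less sensitive than solvent/paclitaxel, and compare the two agonists directly. The decisive contrast is the interaction: paclitaxel's effect, measured against the matching cremophor group, should shrink under the agonist. That establishes protection during infusion. Remove the pumps on day 28 and test for another two to three weeks, because protection that outlasts washout, while controls remain hypersensitive, establishes prevention.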